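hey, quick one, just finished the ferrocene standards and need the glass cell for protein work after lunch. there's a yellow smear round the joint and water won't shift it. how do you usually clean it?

Use acetone. The smear is most likely ferrocene, which barely dissolves in water but comes off readily in organic solvent. Take off the electrodes, O-rings and plastic fittings, wipe both halves of the joint with an acetone-soaked tissue in the hood, then rinse three times with a few mL. Hold the joint downwards so the washings run straight into the solvent waste without passing through the cell. Ethanol also works, just more slowly.

If it doesn't all come off, the look of what's left tells you what to try:

- A sticky or still yellow film is probably joint grease with ferrocene dissolved in it. Wipe it off with heptane or petroleum ether, then rinse with acetone again. A cotton bud helps on ground glass.
- A dry, rusty stain is probably iron oxide from decomposed ferrocenium. Rinse away the solvent with water, soak the spot in 1 M HCl for 10 to 15 minutes, and rinse well. Warm citric acid is a slower alternative.

Once it looks clean, wash with warm water and a little lab detergent, rinse thoroughly under the tap, and finish with five or six rinses of ultrapure water and one of your buffer. Be generous with the rinsing, since leftover detergent can upset the protein. There's no need to dry it for aqueous work, so the whole job should take about 15 minutes.

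Before adding protein, run a buffer blank with a clean working electrode at the sensitivity you'll use this afternoon, covering your usual window and up to about +0.5 V versus Ag/AgCl. A small couple around +0.2 V suggests ferrocene carryover. In that case, clean the cap and counter electrode and swap any frit or bridge used with the standards, as these hold on to it longer than the cell walls do. If the blank is featureless, you're ready to go.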